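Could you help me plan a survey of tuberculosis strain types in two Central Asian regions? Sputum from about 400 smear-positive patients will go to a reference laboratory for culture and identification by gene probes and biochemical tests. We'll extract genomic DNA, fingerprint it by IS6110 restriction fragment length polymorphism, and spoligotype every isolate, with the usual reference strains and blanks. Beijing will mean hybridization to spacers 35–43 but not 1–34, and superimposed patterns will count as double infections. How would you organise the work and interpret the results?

I would enrol consecutive patients in each region, record treatment history, and process coded samples in batches that mix the regions. Keep PCR setup apart from amplified products, and include your reference strains and blanks in every run.

Could carried-over DNA mimic a double infection? Traces can amplify in spoligotyping, but your blanks monitor that, and IS6110 fingerprinting uses microgram amounts of unamplified DNA. A visible second fingerprint would need a substantial fraction of another sample, far beyond trace carry-over. With both methods run on every isolate, this is no reason to change the design.

Compare fingerprints to identify clusters, using spoligotypes to help resolve isolates with fewer than about six bands. Read the two results together for mixtures, since a second strain can fill in the spacers that Beijing lacks.

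Go ahead as planned. Call Beijing by your spacer definition, count superimposed patterns as double infections, and report each region's Beijing, clustered and double-infection proportions with confidence intervals, roughly ±7 percentage points at worst with 200 patients per region.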